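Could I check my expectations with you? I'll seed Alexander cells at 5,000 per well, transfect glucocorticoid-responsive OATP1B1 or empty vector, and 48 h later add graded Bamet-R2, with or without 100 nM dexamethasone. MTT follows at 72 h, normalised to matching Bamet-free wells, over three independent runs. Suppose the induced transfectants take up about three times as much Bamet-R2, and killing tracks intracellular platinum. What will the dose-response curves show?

From the cell's side, dexamethasone and Bamet-R2 arrive together, so it spends the first several hours making transporter and moving it to the membrane. That delay would matter in a short pulse, but it is a small part of a 72-hour exposure. The plasmid is also being diluted by division, although enough should remain on days two to four to support uptake, and platinum adducts persist after expression fades. Any untransfected neighbours will remain less sensitive, which could soften the shift.

The cell also experiences dexamethasone as a signal that may alter growth or survival. Your matching Bamet-free wells remove its effect on baseline MTT signal. Protection would need to be about threefold to cancel the extra uptake, which is unlikely if killing tracks platinum, and the empty-vector pair would reveal it.

I'd expect the OATP1B1 plus dexamethasone curve to shift left, with an IC50 roughly one third of the control value if the threefold uptake holds across the culture, and a smaller shift if many cells are untransfected. The two empty-vector curves should nearly overlap. Uninduced OATP1B1 cells should lie close to them, or slightly left if the promoter leaks.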